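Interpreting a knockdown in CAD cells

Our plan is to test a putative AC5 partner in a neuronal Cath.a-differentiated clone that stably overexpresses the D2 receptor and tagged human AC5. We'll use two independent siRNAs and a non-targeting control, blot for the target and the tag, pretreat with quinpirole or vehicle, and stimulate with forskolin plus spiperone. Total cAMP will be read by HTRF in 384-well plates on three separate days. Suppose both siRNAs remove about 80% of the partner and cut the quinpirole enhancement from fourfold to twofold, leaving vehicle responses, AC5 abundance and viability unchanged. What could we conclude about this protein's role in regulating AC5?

Forskolin stimulates most native adenylyl cyclases as well as your introduced AC5, so it is worth asking whose activity has changed. Set the vehicle response at one unit: quinpirole raises it to four, and knockdown removes two. For native enzymes to explain that entirely, they would have to supply at least half of the sensitized signal and lose essentially all their enhancement. If they provided, as a rough illustration, a fifth of the vehicle response, they would need to sensitize about elevenfold. That is unlikely in a clone overexpressing functional AC5, which responds well to forskolin and sensitizes readily. A comparison with D2-only cells would quantify the background, but your reading needn't wait for it.

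The other question is where the protein acts. Less D2 receptor or weaker Gi/o coupling during pretreatment could reduce sensitization while leaving forskolin responses and AC5 abundance intact. Overexpressed receptor and a saturating quinpirole dose would usually provide some reserve, so the defect would probably have to be substantial. This limits how precisely you can place the protein, without undoing its involvement. Meanwhile, spiperone blocks residual receptor activation during the readout, agreement between two siRNAs makes off-target effects unlikely, and unchanged vehicle responses argue against a general change in cAMP production or breakdown.

With HTRF ratios converted to cAMP within the standard curve, you could conclude that the protein is needed for full D2-induced sensitization of AC5 in these cells, with no detectable effect on AC5 abundance or its ordinary forskolin response at this depth of knockdown. About two thirds of the enhancement above vehicle is lost. The remainder could reflect residual protein or a parallel route. Direct action on AC5 remains open, and the useful next steps are siRNA-resistant rescue and an acute quinpirole inhibition curve to check that receptor signalling is intact.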